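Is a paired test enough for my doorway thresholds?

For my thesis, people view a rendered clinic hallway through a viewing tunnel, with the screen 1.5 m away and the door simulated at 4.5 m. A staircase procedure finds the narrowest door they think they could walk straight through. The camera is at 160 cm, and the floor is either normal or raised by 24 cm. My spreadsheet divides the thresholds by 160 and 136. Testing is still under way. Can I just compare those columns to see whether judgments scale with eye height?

Pairing is fine, but you need another measurement before interpreting the result. Your denominators assume that observers locate eye level at the hallway's vanishing point. Experienced eye height can differ from the geometric value by something like a quarter, in either direction depending on the scene. More importantly for your comparison, perceived eye level can move up with the floor, absorbing perhaps a quarter to a half of the rise. Someone who scales perfectly to experienced eye height would then have a larger ratio in your second column.

Add this block after the staircases.

1. Show both hallways again with the same tunnel, posture and distances, holding the door at 90 cm.
2. Ask the observer to place a thin horizontal line where their eye level seems to be in the hallway.
3. Collect six to ten settings per hallway in random order, half beginning at the top and half at the bottom. Average them separately for each observer and floor. Include blank-screen trials to spot biases that have nothing to do with the hallway.
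4. Measure h on the screen, from the door base in that condition up to the average line. For a vertical screen, subjective eye height is H = h × 4.5/1.5, or 3h. Also save the line's offset from the vanishing point, since the line can go up even while H goes down.
5. Divide each threshold A by its matching H.

Now run your paired comparison on both ratios and report both with confidence intervals. Scaling predicts no change. For each kind of eye height, also divide the percentage change in A by the percentage change in that height. Full scaling gives one.

Subjective scaling has only modest support, and a nonsignificant difference with a wide interval won't establish it. If A/H still changes, other size cues, such as your floor texture, may be contributing.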